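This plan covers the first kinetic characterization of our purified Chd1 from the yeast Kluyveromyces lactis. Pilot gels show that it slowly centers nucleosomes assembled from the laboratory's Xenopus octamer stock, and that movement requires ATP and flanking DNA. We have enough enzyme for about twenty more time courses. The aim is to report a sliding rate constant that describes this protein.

Histone source will be tested before we assign a rate. Yeast and vertebrate histones differ enough that frog octamers can slow budding yeast INO80 by tens of times while leaving its response to flanking DNA intact. That evidence concerns one remodeler on an artificial positioning sequence, so the effect on our Chd1 has to be measured.

1. Prepare a small batch containing all four K. lactis histones, on the pilot DNA.
2. Run it beside the frog batch with 10 nM nucleosomes and 40 nM enzyme, confirming that more enzyme gives no further acceleration.
3. If either reaction outruns sampling, cool both to 10°C or reduce ATP in both to about 80 µM.
4. Obtain k from y = p + (y0 − p)exp(−kt), where y is the fraction centered, y0 its initial value and p its plateau.
5. If k differs, exchange histones separately and see whether the fold changes multiply to the overall difference.

We will report the matched rate with its conditions. Any convenient substitute, including frog H4, must first be checked against the fully matched batch.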